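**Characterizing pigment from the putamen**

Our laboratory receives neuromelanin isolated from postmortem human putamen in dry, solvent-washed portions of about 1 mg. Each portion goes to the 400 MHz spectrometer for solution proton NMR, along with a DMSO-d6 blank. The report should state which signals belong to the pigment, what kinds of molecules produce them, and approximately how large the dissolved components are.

1. Add 0.7 mL of DMSO-d6 and stir very slowly for 48 hours. This suffices without sonication, whose effects on the pigment are untested.
2. Centrifuge and take only clear liquid. **Save the pellet**, because the assignments depend on it.
3. Collect about 8,000 scans with WATERGATE water suppression and apply 1.5 Hz line broadening, since only around 50 µg dissolves. Adjust the scan count to the signal-to-noise ratio at 5.1 ppm.
4. **Repeat steps 1–3 identically on that pellet two or three times.** Traces carried by the solid inflate the first spectrum's aromatic and protein signals, and the blank cannot expose them. Expect to lose 7.2 ppm, which must not be called melanin, and the probable protein peaks at 3.7, 4.6 and 5.5 ppm. Dolichol should remain at 1.6, 2.0 and 5.1 ppm.
5. Run water-suppressed DOSY, initially with 32 gradient strengths, 2 ms gradients and a 200 ms diffusion time. Diffusion faster than at 5.1 ppm suggests contaminants, which may appear at 6.5, 8.2 and 8.5 ppm.
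6. Confirm identities by COSY and HSQC. Dolichol's 5.1 ppm proton connects to 2.0 ppm protons and a carbon near 125 ppm. The 0.85 and 1.2 ppm peaks lack dolichol correlations and represent other, saturated chains.
7. Convert the diffusion coefficient D to a radius, r = kT/(6πηD), and molar mass, M = (4/3)πr³ρN, assuming spheres. Use Boltzmann's constant k, absolute temperature T, Avogadro's number N, viscosity η = 0.0022 Pa·s at 25 °C and density ρ = 1,000 kg/m³. Expect roughly 1.4–52 kDa.
8. State the limits. The proton-poor melanic portion is effectively invisible, so melanin content cannot be measured. Persistence only suggests covalent bonding, and diffusion cannot separate free dolichol (1.3 kDa) from the smallest components.
9. If enough solid remains, examine it by high-resolution magic-angle spinning NMR, because most pigment never dissolves. It appears similarly connected, with more dolichol and less saturated lipid. That picture and the solubility estimate come from one brain region, so check them in your material. Dolichol may not dominate in the corpus callosum.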